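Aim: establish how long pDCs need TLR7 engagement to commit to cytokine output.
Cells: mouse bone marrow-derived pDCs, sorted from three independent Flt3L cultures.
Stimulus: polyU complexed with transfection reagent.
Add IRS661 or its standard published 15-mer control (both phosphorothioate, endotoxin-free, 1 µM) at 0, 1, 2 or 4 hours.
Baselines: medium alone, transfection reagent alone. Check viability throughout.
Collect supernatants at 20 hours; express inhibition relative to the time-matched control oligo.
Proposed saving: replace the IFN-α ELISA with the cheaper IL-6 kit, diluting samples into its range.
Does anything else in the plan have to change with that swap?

A sorted pDC takes up polyU complexes, and TLR7 begins signalling from its endosomes. IL-6 follows largely through NF-κB, while IFN-α depends on IRF7 and can be reinforced by interferon feedback. The two need not become independent of the receptor at the same time. Since the aim is cytokine output, IL-6 is a legitimate readout, although the resulting commitment time will belong to IL-6 alone.

Could another cell supply the signal? Conventional dendritic cells in Flt3L cultures can make IL-6, but sorting largely removes them. Endotoxin-free oligos, the reagent-only baseline and viability checks cover the obvious sources of spurious induction or loss. Dilution handles the kit's range.

Now the oligo arrives, and the cell sits in it for 16 to 20 hours. Is the control really invisible? It is a micromolar phosphorothioate polyanion entering a well containing transfection complexes. It may associate with the carrier, alter RNA delivery or reach endosomes and affect TLR7 signalling itself. Being an accepted control does not guarantee neutrality for every cytokine, and an oligo that leaves IFN-α unchanged could still shift IL-6.

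Would time matching cancel that? It cancels handling and effects shared equally by both oligos, but these differ in length and sequence. A cell receiving the control at zero hours meets it during uptake, whereas one receiving it at four hours is already making cytokine. Any control effect could therefore vary with addition time and distort the very curve used to infer commitment. This is a risk rather than an established fault, but neither listed baseline shows the undisturbed response, because neither contains polyU.

Make the swap, and add polyU wells receiving only vehicle at each addition time within the same experiment. If their IL-6 matches the control-oligo wells, keep the planned normalization. If it differs, express both oligos relative to vehicle and replace the control with one neutral for IL-6 before assigning a commitment time.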